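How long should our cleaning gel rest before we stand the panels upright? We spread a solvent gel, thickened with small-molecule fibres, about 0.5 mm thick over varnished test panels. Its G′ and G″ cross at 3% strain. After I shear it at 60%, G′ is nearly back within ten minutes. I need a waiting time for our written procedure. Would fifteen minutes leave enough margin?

**Best answer:** Your layer is only 0.5 mm thick, so dragging its surface just 3.5 mm already imposes 700% strain. Your ten minutes applies to 60%.

Passing the crossover shows that the gel flows, but many fibres probably survive and reconnect. After several hundred percent, a fibrillar gel can remain at a small fraction of its stiffness, so there may be no practical waiting time.

Measure a stable starting modulus at 1 Hz and a linear strain, say 0.05%. Alternate 3 minutes of shearing with 30 minutes at that small strain, raising the shear through 100%, 200% and onward to 700%. Express every recovered G′ as a percentage of the starting modulus.

Then use fresh portions at 100%, 700% and any amplitude that halved recovery. Give each three cycles of 10 minutes on and 50 off, extending all rests if G′ keeps climbing. Check for edge fracture, and verify poor recovery at another gap.

Base your wait on the severe curve. If it levels off too low, reformulate. Evidence across gels is sparse, so also try an upright panel.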